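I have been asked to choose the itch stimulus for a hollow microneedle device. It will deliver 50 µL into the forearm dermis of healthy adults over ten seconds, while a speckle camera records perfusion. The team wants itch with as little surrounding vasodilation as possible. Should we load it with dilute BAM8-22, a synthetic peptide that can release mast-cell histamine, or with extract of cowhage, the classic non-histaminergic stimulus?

Both descriptions concern what the substances do chemically, while the new element is where we put them. An agent may leave a class of nerves quiet simply because its customary applicator never gets it to them. I cannot assume that its selectivity will transfer to another applicator.

Microneedles look like cowhage spicules, but ours will deposit fluid in the dermis, much as a syringe does. Spicules give roughly 1 cm² of vasodilation, whereas conventionally injected extract gives roughly 14 cm². The likely reason is that it reaches deeper mechano-insensitive C-fibres. I suspect that our device would do likewise, and we might then blame the hardware for a flare caused by its contents.

Cowhage is dependable for this purpose only on spicules, so I will choose BAM8-22. Despite its action on mast cells, low-dose injection is known to cause itch with at most a small local redness. I will use 0.04 mg/mL in synthetic interstitial fluid at pH 7.4, with β-alanine at 8.9 mg/mL as the alternative. Since the device is untested, I will first run both alongside vehicle and histamine, imaging at baseline, 1.5 and 3.5 minutes. If they transfer successfully, they should itch while the vasodilation stays near 1 cm² or less.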